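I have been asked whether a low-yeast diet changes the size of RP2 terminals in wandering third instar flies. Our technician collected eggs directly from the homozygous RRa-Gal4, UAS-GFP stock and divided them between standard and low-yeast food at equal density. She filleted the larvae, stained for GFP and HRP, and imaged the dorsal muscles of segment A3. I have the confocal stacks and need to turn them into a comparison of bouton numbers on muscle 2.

These images arise because Gal4 turns on GFP in selected motor neurons, while anti-HRP outlines every terminal. GFP therefore tells me which of a muscle's several inputs to count.

With RRa-Gal4, that can go wrong after an outcross. Third instars with one driver-GFP chromosome tend to show only aCC, on muscle 1, and it takes two copies to add RP2, on muscles 2, 9 and 10. But these eggs came straight from the homozygous stock. Every larva on either diet has two copies, so I have no cross to redesign and can use the stacks as they are.

I will code the filenames, follow the green axon onto muscle 2, and count its boutons. Labs differ in what they see with this driver, so I will confirm the label as I trace each terminal. I will also measure muscle area, since poorly fed larvae may be smaller. Then I will average the two sides of each animal and compare diets, with the larva as the unit of replication.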